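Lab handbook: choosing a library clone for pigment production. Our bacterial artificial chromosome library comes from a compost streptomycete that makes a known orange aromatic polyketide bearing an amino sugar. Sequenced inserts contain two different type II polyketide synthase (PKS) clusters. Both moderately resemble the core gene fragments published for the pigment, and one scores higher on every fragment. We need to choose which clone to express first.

1. Search both inserts and the genome with characterized amino sugar enzymes and glycosyltransferases, using tblastn. Core similarity mostly reflects ancestry, so the producer can lose every comparison and lack database hits to related pigments.
2. Start with the clone holding the sugar pathway and a complete minimal PKS, even if it scores lower. It could make the whole pigment, so the other clone needs no role.
3. Check by ketosynthase knockout and complementation in the parent strain, because support for this rule is limited and results differ between laboratories.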